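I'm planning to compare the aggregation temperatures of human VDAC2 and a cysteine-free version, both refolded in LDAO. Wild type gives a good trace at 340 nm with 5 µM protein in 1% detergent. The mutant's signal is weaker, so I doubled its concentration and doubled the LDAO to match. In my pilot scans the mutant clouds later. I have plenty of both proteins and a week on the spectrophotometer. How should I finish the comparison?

Calling the mutant more resistant now could attribute to the mutation something the detergent did. Although both samples have the same ratio, doubling LDAO can help more than doubling protein hurts, even when there are already many micelles per barrel. Support for this comes from a narrow range of conditions, so use the week to measure it in your samples.

1. Write down the actual concentrations. As 1% LDAO is about 43 mM, your pilots contained 43 and 86 mM, both at roughly 8,600:1.
2. Make two wild-type series, which are the heart of the plan. In one, keep LDAO at 1% and use 5, 10, 15 and 25 µM protein. In the other, keep your ratio and use 0.5%, 1%, 1.5%, 2% and 4% LDAO. The midpoint may drop along the first yet climb along the second.
3. Take circular dichroism spectra and check for oligomers before heating. Watch the lowest ratios and the 0.5% sample especially, since a matched ratio does not guarantee matched folding.
4. Scan both series at 0.5, 1, 2 and 5°C/min, blanking each with its own LDAO concentration. Expect faster ramps to push midpoints upward.
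5. Fit A(T) = A0 + ΔA/[1 + exp((Tm − T)/w)], with baseline A0, amplitude ΔA, midpoint Tm and width w. Leave Tm unreported wherever no transition appears.
6. Plot Tm against concentration and rate. Select a low protein concentration with good folding, a finished transition and linear trends. Your wild-type condition at 1°C/min is a sensible candidate, provided the mutant's signal can be fitted there.
7. Run independent refoldings of both proteins with identical protein concentration, LDAO concentration and ramp. Add circular dichroism melts at 215 nm, reporting them separately because their midpoints may lie several degrees higher.

A gap that survives supports a real difference in aggregation resistance, although irreversible scans cannot establish equilibrium stability.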